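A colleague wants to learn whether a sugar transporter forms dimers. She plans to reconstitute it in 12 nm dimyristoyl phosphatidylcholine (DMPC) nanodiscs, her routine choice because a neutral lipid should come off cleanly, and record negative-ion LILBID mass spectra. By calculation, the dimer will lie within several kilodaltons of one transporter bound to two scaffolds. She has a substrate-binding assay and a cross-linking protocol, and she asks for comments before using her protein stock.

The conclusion depends on separating the dimer from the transporter–scaffold species. Retained lipids broaden both, and a merged peak could be read as either.

The reason given for DMPC does not hold. In negative-ion spectra of empty discs, widths show that anionic dimyristoyl phosphatidylglycerol (DMPG) leaves only about half as many lipids on the scaffold. It also sharpens the peaks of proteorhodopsin in discs, so it should help with this transporter. Dioleoyl phosphatidylglycerol is no alternative, as it stays on about as well as dioleoyl phosphatidylcholine.

I recommend the following revision.

1. Assemble empty DMPG and DMPC discs, and establish by size exclusion that each is uniform. Redo any that give scaffold trimers or tetramers in the spectrum.
2. Spend the first session on these, at 30–50 µM in 50 mM ammonium acetate, pH 6.8. Find the laser energy at which scaffold monomers appear with resolved adducts, and do not vary it between samples.
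3. Measure lipid-free scaffold too. Estimate retention as N = (adducted monomer width − lipid-free width) / lipid mass, using full widths at half maximum in mass units. Record centroid shifts for the mean added mass. These values belong to empty discs and must not be subtracted from transporter peaks.
4. Reconstitute the transporter in DMPG and see whether the two candidate species separate. If they still overlap, move one by using a scaffold of different mass or isotope labeling.
5. Run substrate binding and cross-linking in both lipids. This is essential to her question, because lipid can decide oligomeric state. E. coli MraY is a dimer in DMPG and a monomer in DMPC.

She should make DMPG the main condition, and report dimerization in that lipid only if the peak is resolved and the transporter still binds substrate.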